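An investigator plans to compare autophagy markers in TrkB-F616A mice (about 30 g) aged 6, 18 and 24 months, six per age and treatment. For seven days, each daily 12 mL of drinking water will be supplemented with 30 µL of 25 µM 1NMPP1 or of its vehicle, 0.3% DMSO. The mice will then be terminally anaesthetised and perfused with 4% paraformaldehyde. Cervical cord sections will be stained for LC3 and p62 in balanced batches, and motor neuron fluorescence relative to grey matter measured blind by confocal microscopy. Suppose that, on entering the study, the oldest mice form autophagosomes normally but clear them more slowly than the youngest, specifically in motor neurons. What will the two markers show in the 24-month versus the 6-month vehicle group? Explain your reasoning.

LC3 is attached to autophagosome membranes as they form, and p62 links ubiquitinated cargo to LC3. After fusion with lysosomes, p62 and the LC3 on the inner membrane are degraded. Normal formation with slower clearance therefore makes both accumulate. Because the defect is specific to motor neurons, the surrounding grey matter will not rise in step, and normalising to it preserves the difference.

DMSO can affect autophagy at high enough concentrations, but 30 µL of 0.3% in 12 mL gives only about 0.00075%. That is roughly 0.1 mg daily, or 3 mg/kg even if a mouse drank it all. This is far too little to plausibly shift either marker, and both age groups receive it. Without 1NMPP1, the TrkB-F616A receptor remains functional, so the comparison reflects age.

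The 24-month vehicle group should show higher relative motor neuron fluorescence for both LC3 and p62 than the 6-month group, typically with more LC3 puncta and p62-positive bodies, reflecting the backlog of undegraded autophagosomes and cargo.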